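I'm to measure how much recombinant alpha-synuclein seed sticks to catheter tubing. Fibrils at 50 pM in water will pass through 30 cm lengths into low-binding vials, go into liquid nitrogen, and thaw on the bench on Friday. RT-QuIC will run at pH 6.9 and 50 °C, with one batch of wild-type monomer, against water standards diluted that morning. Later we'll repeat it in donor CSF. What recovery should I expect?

Variation between monomer batches is the obvious concern, but one batch serves every well. What does differ is the route to the plate, since only my samples get frozen while dilute. An assay that infers amount from speed assumes that a given mass is equally active in samples and standards. If handling changes that activity on one side, I'll mistake it for a change in amount.

My instinct says freezing should weaken seeds, but these fibrils in water can start markedly sooner after one cycle, and sooner still after five, especially at low concentrations. Probably they break and expose more growing ends, though that's unproven. So I expect inflated recovery, possibly above 100%, and I could pass tubing that really retains plenty of seed.

I'll do the tubing passes on Friday instead, making samples and standards fresh from one single-use aliquot of concentrate. If storage proves unavoidable, I'll first run whole dilution series after zero, one and five cycles, with replicate wells and unseeded controls, in three independent experiments.

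The CSF stage needs its own calibration. Seeds in CSF show no obvious freezing effect, but the fluid itself speeds seeding in some laboratories' hands and inhibits it in others. I'll make those standards in seed-negative CSF, spike one dose into several donors' fluid alongside water, and report recoveries across donors as approximate.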